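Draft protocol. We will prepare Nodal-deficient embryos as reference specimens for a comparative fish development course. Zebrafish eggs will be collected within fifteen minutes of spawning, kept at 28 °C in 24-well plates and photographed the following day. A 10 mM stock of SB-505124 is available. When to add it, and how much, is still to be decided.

Comments. The customary choice is to dose during cleavage, and such timing is only dependable in a species known to tolerate it. Medaka, for unexplained reasons, are reported to disintegrate when treated before the blastula stage. They need a blastula start, when 7.5 µM gives somite loss, severe neural defects and often cyclopia. Your specimens are zebrafish, however, in which early treatment reproduces the Nodal mutant appearance. The standard method applies.

1. Distribute fertilized eggs into wells, for a final volume of 1 mL.
2. At the 4-cell stage, add 5 µL of stock to give 50 µM.
3. Give siblings the same volume of solvent.
4. Incubate and photograph as planned.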